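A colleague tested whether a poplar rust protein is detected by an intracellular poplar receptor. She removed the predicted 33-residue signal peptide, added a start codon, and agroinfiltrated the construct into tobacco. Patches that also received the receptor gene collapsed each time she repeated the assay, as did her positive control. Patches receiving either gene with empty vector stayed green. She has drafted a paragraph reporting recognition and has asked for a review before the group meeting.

Accept her conclusion, because the necrosis is reproducible and requires both the candidate and the receptor. The single-gene controls show that neither partner kills the tissue by itself.

A deletion of 33 residues would deserve attention if the response had been faint or missing. Predictions that long can extend into the mature protein, so the resulting construct may lack residues needed for stability or detection. The remedy in that situation is to return to the complete coding sequence and compare it with a series of shorter deletions.

Her patches collapsed, however, so the construct evidently retains enough of the protein to be recognised. There is no false negative to explain. Further truncations would not change the answer to her question, even if some proved inactive.

She should report that the protein, expressed from residue 34 onward, triggers receptor-dependent necrosis in tobacco, and show the controls beside it. She should continue to describe the cleavage site as predicted, since activity does not reveal where natural processing occurs. The paragraph can go forward without more cloning.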